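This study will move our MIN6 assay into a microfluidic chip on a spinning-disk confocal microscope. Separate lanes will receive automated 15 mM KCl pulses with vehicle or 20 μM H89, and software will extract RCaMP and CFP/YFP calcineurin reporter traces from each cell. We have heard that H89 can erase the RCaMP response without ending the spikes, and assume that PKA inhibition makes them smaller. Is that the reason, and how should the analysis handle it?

**Expected effect.** H89 at this dose eliminates the RCaMP response in KCl-pulsed MIN6 cells while spikes remain visible with YC-Nano50. Automated peak finding on the red channel would therefore classify spiking cells as silent.

**Explanation.** The spikes are probably too small for RCaMP's lower affinity, although H89 might instead interfere with RCaMP's signal. It is unknown whether PKA is involved. YC-Nano50 has both a higher affinity and a different design, so the plan works under either explanation.

**Required recordings.** Each chip will include parallel lanes of cells co-expressing YC-Nano50 and RCaMP. These cells will lack the calcineurin reporter, since two CFP/YFP sensors would be read in the same channels. Both kinds of lane will run the same valve program, with vehicle and with H89. The drug will arrive before the first pulse and be included in the KCl and wash reservoirs. Buffer-to-buffer switches will measure the disturbance caused by flow changes.

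**Quality control.** We will subtract background and calculate red intensity relative to baseline and the YC-Nano50 yellow-to-cyan ratio. A chip will enter the analysis only if both indicators follow the pulses in its vehicle lanes.

**Primary measure.** All spike calls for the drug comparison will come from YC-Nano50. An event must be locked to KCl delivery, reverse during the wash, and exceed the changes produced by buffer switches. We will tabulate the fraction of pulses with an event for each cell.

**Reporting.** If neither indicator responds in H89, we will exclude saturation of YC-Nano50 at rest before stating that no spikes were detectable. If only YC-Nano50 responds, as expected, we will state that spikes persist in the parallel lanes, make no claim about their size or PKA, and interpret the calcineurin traces on the basis that spiking continues.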